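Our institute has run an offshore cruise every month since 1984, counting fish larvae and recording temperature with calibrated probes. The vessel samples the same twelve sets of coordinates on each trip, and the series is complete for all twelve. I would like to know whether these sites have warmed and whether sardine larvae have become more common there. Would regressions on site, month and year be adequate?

Yes, they would. The thing to ask of any decades-long vessel survey is whether the ship gradually changed where it sampled. When it does, movement into colder or warmer water gets absorbed into the year coefficient and can outweigh real warming. Your cruises cover the same twelve positions every month, so early and late years represent identical places and that problem cannot arise.

Go ahead with temperature = site effect + month effect + b × year + error, treating site and month as categories. The coefficient b is the average annual temperature change at your sites.

For the sardine larvae, use the same predictors in a negative binomial model, with the logarithm of filtered water volume as an offset. Exponentiating the year coefficient gives the factor by which larval density changes annually.

Samples from one cruise share weather and water conditions, so include a random effect for cruise in both models, and allow for correlation through time if the residuals show it. Then report both trends, with confidence intervals, for the twelve sites.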